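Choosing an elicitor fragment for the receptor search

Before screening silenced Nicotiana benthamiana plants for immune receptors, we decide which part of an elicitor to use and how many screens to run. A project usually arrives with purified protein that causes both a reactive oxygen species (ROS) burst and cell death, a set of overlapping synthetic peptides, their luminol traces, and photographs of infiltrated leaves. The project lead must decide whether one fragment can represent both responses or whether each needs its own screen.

1. Test the ROS-active segment for death as a purified fusion to His-tagged maltose-binding protein (MBP), leaving the carrier attached. A free peptide can trigger ROS without killing even though its fusion kills, so the photographs could send you after a nonexistent second epitope.

2. Include a version with four native residues on each side, because death may need slightly wider boundaries.

3. Use equal molarities well above the full-length protein's half-maximal concentration, often 1 µM, so that underdosing does not mimic inactivity.

4. Put identically purified MBP, the full-length fusion and the free peptide on each leaf to reveal background, responsiveness and any format effect. That effect is known from only one protein family.

5. Score days two to five in three independent experiments, since leaves vary. Check negative fusions by mass, since gels barely reveal a lost insert.

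6. Scan with alanines, using fusions for death and peptides for ROS. Plan one screen if essential residues largely coincide and substituting them abolishes both responses in the whole protein.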